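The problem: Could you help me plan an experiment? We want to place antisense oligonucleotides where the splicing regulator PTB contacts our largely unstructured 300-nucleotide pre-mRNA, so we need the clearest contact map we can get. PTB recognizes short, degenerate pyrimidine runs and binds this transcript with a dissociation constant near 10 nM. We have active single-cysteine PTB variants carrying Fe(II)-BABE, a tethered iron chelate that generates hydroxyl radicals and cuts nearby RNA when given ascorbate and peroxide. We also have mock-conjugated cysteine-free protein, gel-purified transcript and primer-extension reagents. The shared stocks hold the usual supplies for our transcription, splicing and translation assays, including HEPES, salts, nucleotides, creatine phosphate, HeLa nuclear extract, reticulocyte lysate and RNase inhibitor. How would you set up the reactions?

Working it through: The obvious setup is purified RNA with each conjugate, compared against mock-conjugated protein. That comparison removes spontaneous breaks, reverse-transcriptase stops and cutting by stray iron. It does not remove cuts made by tethered iron on PTB sitting in irrelevant places.

Damage from conjugation is an unlikely problem, since the variants are active. Weak binding is also unlikely at 10 nM, but that constant describes the whole transcript and does not establish a unique site. An unstructured 300-nucleotide RNA probably offers many acceptable pyrimidine runs, with little folding to hold PTB in one register. Flexible segments can also swing past the iron. A purified reaction therefore risks giving a smear of authentic, uninformative cuts.

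Lowering PTB would reduce multiple loading, but would hardly separate sites of similar affinity. What naked RNA lacks is the set of nuclear proteins that cover incidental sites and may stabilize functional ones. Nuclear extract supplies these, and resembles the setting where the oligonucleotides must work. Reticulocyte lysate offers mainly cytoplasmic competitors, so it is the poorer choice.

Extract brings other differences. From general knowledge, it contains endogenous PTB, nucleases, peroxide-consuming activity and usually glycerol, a radical scavenger. These could weaken the signal or add background, although cutting close to a tether is relatively resistant to scavenging. They argue for finding a modest dose experimentally.

The plan is to assemble about 10 nM RNA and 50 nM conjugate in HEPES splicing buffer with ATP, creatine phosphate and RNase inhibitor, initially testing one variant at 0, 10 and 30 percent nuclear extract. Each level gets its own mock-conjugated reaction. After ten minutes at 30 °C, samples are chilled, treated with roughly 5 mM ascorbate and 0.05 percent peroxide for a few minutes, quenched with thiourea, extracted and read by primer extension.

Sharpening by extract is plausible rather than certain, and the zero point tests it directly. All variants should then be mapped at the extract level giving the most distinct cuts above mock, with oligonucleotides placed over the adjoining pyrimidine runs.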